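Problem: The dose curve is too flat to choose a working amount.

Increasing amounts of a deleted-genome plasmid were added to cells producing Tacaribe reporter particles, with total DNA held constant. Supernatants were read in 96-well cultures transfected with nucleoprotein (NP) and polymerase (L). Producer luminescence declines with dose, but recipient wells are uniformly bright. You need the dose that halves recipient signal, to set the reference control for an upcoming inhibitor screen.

Repeat the transfer onto untransfected recipients and fit the curve from those wells. Added NP and L can conceal inhibition despite reduced minigenome packaging, probably because the genomes no longer compete for scarce machinery. A dose chosen from such wells could be far too high.

Run supplemented recipients alongside, using the same supernatants. Divide each reading by the zero-dose reading for its own recipient type, and find where the untransfected curve crosses 0.5. If that curve falls while the supplemented one stays near one, the helpers were hiding the response.

Before accepting the dose, verify that the untransfected zero-dose signal is well clear of background from L-free producers and decreases when supernatant is diluted.

If even nanoluciferase is too faint, titrate helpers by growth area and redo the dilution test. Small wells are easily overdosed: 15 ng NP and 55 ng L in a 96-well plate is six to seven times as much per area as 25 ng and 100 ng in a 12-well plate. Whether low doses also mask inhibition is untested, so retain both recipient types.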